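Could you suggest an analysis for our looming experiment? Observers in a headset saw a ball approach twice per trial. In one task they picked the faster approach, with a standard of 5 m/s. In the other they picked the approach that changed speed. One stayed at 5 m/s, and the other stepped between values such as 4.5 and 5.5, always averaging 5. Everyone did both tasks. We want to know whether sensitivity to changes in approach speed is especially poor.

The decision that matters most is to express the change threshold as (v_end − 5)/5. Your example step spans 1 m/s, but the two approaches start and finish only 0.5 m/s apart, and either comparison gives the answer. Using the whole span makes equally sensitive observers appear about 1.4 to 2 times worse. Dividing by the initial speed exaggerates this further.

1. Fit the change task against d = v_end − 5 and the other task against Δ = v_test − 5. Use world speeds throughout, and take both thresholds at the same accuracy.
2. Plot d/5 beside Δ/5, and label any full-step results as secondary.
3. Estimate d/Δ within observers, with a confidence interval. Under independent Gaussian noise, expect 1 from comparing final speeds and 0.71 from comparing the two approaches' changes. Look for a ratio reliably above 1 before claiming a deficit.
4. If testing continues, add equal-speed trials to the ordinary task, with one approach lasting longer. Test choices against 50% with a binomial test. Favouring the longer approach suggests use of distance, and avoiding it suggests use of duration.

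Evidence on people's actual strategy is thin. Varying base speed widely between approaches would show how they manage without the final-speed cue.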